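When can I count a mutant as zero? I've been reading about worms in which a promoter deletion disrupts a neuron's behaviours, yet spares part of its calcium response that full gene loss eliminates. The cause is unknown, and might be lingering expression. Evidently something can fail one test and still work in another.

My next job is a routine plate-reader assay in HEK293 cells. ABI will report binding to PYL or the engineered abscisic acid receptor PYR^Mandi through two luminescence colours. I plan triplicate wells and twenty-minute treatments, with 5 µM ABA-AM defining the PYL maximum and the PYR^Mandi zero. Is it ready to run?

My zero is also a mutant presumed inactive, and any function it retains will lift the baseline. PYR^Mandi stands where the promoter allele does, though only the logic is shared. Subtracting that baseline would understate its responses and hide cross-talk entirely.

So it isn't ready. In COS-7 cells, 5 µM ABA-AM gives weak PYR^Mandi–ABI binding despite competing PYL, probably from leftover affinity, while mandipropamid gives no detectable PYL binding. I should suspect that here. I'll take zero from solvent-only wells, correct colour overlap with single-receptor wells, and titrate ABA-AM from 5 µM down past 200 nM, where the COS-7 leak is below 10%. I'll select my working dose from both curves.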